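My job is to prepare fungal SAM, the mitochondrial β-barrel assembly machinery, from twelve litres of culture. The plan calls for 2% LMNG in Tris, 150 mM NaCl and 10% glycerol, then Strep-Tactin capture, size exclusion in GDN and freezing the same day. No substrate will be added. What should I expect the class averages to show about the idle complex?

Adding no substrate doesn't guarantee that the complex has no partner. Once membrane proteins are dissolved, their exposed sticky surfaces can find each other, and what gets imaged may be the shape of that encounter.

For SAM, those surfaces are the barrel's edge strands. I should expect inverted dimers with open lateral gates. Calling that the idle state would be unjustified, and sorting the dimers out would cost me particles.

Better to discourage pairing from the start. Arginine at 200 mM shifts SAM toward single complexes, probably by weakening nonspecific contacts. I'll put it in the solubilization buffer before the LMNG, keep it in the wash and elution buffers, and check that each is at pH 8.0. Size exclusion can run without it. A small arginine-free preparation will go alongside, so that I can compare the final concentrates on blue-native PAGE. With that change I expect more single copies in the averages, though still some pairs.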